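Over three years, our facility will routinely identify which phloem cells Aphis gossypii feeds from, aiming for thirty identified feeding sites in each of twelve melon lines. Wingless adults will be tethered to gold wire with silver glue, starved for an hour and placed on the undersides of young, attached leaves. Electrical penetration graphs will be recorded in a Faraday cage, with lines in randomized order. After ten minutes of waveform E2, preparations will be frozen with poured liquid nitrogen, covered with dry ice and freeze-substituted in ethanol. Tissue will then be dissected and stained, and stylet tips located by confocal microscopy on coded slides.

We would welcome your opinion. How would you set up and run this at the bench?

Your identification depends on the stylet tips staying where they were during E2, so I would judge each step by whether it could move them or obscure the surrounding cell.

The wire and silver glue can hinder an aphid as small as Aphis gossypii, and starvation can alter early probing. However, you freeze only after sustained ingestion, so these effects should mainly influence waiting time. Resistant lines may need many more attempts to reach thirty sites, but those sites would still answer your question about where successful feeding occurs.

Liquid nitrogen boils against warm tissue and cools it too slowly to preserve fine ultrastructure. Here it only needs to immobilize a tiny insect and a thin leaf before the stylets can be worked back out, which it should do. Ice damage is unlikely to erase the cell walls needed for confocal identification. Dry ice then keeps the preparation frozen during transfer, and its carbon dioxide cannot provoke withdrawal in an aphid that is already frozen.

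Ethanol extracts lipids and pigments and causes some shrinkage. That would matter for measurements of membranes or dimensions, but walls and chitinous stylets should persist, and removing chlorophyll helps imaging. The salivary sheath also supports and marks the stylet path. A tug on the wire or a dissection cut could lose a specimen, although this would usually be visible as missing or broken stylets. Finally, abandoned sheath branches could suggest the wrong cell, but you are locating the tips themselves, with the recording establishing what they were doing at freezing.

That leaves the moment just before freezing. What does the pour do mechanically? The aphid is a tiny body held by its feet and very fine stylets, with a wire glued to its back. A boiling stream striking body and wire could knock it off and drag out the stylets before the tissue around them has frozen. Every preparation would run that risk of losing its marker. A young melon leaf is thin, so it should freeze quickly from the other side while shielding the insect.

I would therefore let the aphid hang beneath the leaf and pour onto the upper surface, opposite it, while still recording E2. Secure leaf and wire to one rotatable holder, so that you can turn the settled aphid underneath without tugging it. Some stylets will probably still be lost, so use a short pilot to set the number of freezes needed for thirty sites per line, then process the leaves as you describe.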